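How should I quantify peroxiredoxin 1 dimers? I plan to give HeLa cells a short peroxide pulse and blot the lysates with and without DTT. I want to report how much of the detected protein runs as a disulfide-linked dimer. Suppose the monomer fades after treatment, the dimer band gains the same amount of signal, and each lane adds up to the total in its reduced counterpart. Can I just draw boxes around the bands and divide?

Yes. With the pattern you describe, ordinary densitometry is the right tool.

That calculation becomes misleading when a non-reducing lane loses signal overall. This happens with MITF in peroxide-treated human melanocytes. Its monomer band nearly disappears, yet reducing the lane after separation shows that most detected protein ran at or near monomer size. In your case, the dimer gains what the monomer loses and the total matches the reduced sample. There is no missing signal to find, so proceed as usual.

1. Before lysis, give treated and untreated cells 100 mM N-ethylmaleimide for 5 minutes. This blocks free thiols so that they do not form new disulfides during handling.
2. Lyse without reducing agent, measure the protein concentration and split each lysate in two. Add DTT to one portion only.
3. Load equal amounts, keeping reduced samples well away from unreduced ones because DTT diffuses into neighboring lanes.
4. Transfer, probe and image the samples together. Choose an exposure within the linear range, with no saturated bands.
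5. Box the monomer and dimer, and subtract local background from each. Record the lane totals beside those of the reduced portions so that readers can see the agreement.
6. For each unreduced lane, calculate dimer signal divided by the sum of monomer and dimer signals.
7. Repeat with independent cultures, and compare that fraction between treated and untreated cells.

Show the reduced lanes in your figure, since collapse of the upper band with DTT is your evidence that it is reducible. You have no need for a second gel dimension or a gel soak. Draw your boxes and report the dimer's share of the detected peroxiredoxin 1.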